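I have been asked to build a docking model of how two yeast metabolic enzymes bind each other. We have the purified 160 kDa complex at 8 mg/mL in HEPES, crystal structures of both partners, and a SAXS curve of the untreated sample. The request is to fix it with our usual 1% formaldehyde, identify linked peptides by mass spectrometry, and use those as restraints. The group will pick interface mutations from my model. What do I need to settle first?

My restraints must come from an intact complex, so the fixative matters most. That recipe belongs to cells, where crowding probably restrains proteins. In solution it can aggregate them within 10 minutes, and I could end up mutating an interface that fixation created. Sensible distances would not warn me, because most links in damaged samples can still fit known structures.

I will use the NHS ester BS³, which at 1-10 mM generally leaves scattering unchanged for up to an hour. My starting point is 1 mM, freshly dissolved in amine-free buffer at pH 7.4, giving a molar excess of 1 × 160 / 8 = 20. After 30 minutes I will quench with 50 mM Tris, pH 8. If formaldehyde is required, I will stop at 0.1% for 10-20 minutes and quench with 500 mM Tris.

These doses rest on few proteins, so I need a pilot time course. I will take the mildest condition that links subunits on a denaturing gel without lifting background-subtracted scattering above the untreated curve below 0.5 nm⁻¹. Docking can follow that check.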